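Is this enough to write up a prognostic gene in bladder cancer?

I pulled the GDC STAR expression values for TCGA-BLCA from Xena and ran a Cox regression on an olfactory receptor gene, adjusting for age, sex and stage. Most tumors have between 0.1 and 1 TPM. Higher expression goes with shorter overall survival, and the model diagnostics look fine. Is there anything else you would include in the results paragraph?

I would first see whether the association survives a change of quantification. At such low abundance, accepted pipelines can rank the same tumors very differently, with correlations as poor as roughly 0.4. Trying another pseudocount won't help, because it leaves the ranking intact.

Fetch Xena's legacy RSEM matrix, which is already logged, like your STAR file. Pair primary tumors by patient, and by aliquot if possible, dropping anyone missing from either. Work out the Spearman and Pearson correlations and how many patients stay on their side of the median.

Next, subtract each source's mean and divide by its SD in this paired set, since their log units aren't comparable. Rerun your model on each, including STAR, with exactly the same people and adjustments.

Your paragraph should name both releases and give the agreement and both per-SD hazard ratios with intervals. STAR remains primary. If RSEM suggests another conclusion, say the result is sensitive to processing, although losing significance doesn't itself prove that the estimates differ. This behavior is only narrowly documented, and your gene may agree well.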